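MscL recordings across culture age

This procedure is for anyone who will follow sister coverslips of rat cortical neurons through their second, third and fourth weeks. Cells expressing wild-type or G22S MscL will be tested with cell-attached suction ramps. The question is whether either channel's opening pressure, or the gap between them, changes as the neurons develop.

1. At each age, give a few patches per variant about ten matching ramps, and keep them all. Later cycles may yield more full responses, though support for that is only anecdotal.
2. With age and variant concealed, label small bursts as partial, and large, low-noise currents that close sharply on release as full. This is the essential step, since partial thresholds nearly coincide while full ones lie about 50 mmHg lower for G22S. An initial ramp or a pooled mean can miss that.
3. Calculate one full threshold per cell, since sweeps are not independent. Prepare spare coverslips, and report patches without full responses so that losses at each age are visible.
4. Excise some G22S patches as a check, expecting agreement with the full threshold to about 10 mmHg.

Why do partial thresholds miss the mutation? The likeliest explanation is that the cytoskeleton resists stretch, so they mainly reflect cell mechanics. Patch geometry might contribute, and a 150 mmHg suction limit could compress a difference. Whatever the cause, base the age comparison on full thresholds.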